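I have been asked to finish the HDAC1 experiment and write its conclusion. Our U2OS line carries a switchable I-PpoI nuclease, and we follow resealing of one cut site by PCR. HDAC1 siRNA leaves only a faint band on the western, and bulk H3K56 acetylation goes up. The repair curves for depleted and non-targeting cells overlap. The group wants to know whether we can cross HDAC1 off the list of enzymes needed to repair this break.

Before I cross it off, I need to know whether HDAC1 was missing from the break. Both blots average over the whole cell. One site may need so few molecules that the pool behind that faint band could supply it, perhaps a little late. I therefore have to watch the site throughout repair.

1. I will set the timing with identically transfected non-targeting cells, since transfection itself may shift recruitment. My starting schedule is before induction, at its end, and 4, 16, and 24 hours later.

2. I will split each harvest for chromatin immunoprecipitation (ChIP), western, and repair PCR, and confirm that both groups were cut comparably.

3. I will precipitate HDAC1, H3K56ac, total H3, and an IgG control, using the same antibodies in both groups. My primers will sit beside the cut, so broken molecules count, and at a distant locus.

4. I will convert signals to percent input and subtract IgG. At each time when the control clearly exceeds background, residual occupancy is the knockdown signal divided by the control signal. Uncut cells will tell me how much binding is recruitment.

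5. I will divide H3K56ac by total H3 and read it alongside occupancy, checking that the mark actually responds at this site in controls.

That last comparison decides what I write. Effective depletion should hold HDAC1 near background and acetylation high through the final harvest. Late arrival with falling acetylation would suggest that working enzyme still gets there. I have no universal cutoff to lean on, since the evidence for this concern is semiquantitative and comes from one engineered locus.

For now, my conclusion is that repair was unchanged at the depletion achieved and the requirement is unresolved. If HDAC1 still arrives, that wording stays, and I will repeat these checks with a degron or knockout. I will cross it off only if repair stays normal while its local function is demonstrably suppressed.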